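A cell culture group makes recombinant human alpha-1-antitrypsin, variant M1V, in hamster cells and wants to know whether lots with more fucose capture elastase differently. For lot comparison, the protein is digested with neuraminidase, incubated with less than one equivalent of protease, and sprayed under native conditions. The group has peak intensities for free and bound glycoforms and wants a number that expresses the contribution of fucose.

Peak intensities describe the molecules that met the protease, including whatever digestion did to them. Taking R = complex/free intensity cancels each glycoform's abundance, so F = R(monofucosylated)/R(non-fucosylated) measures fucose's contribution in that preparation alone. If fucose acts by positioning sialylated tips, as inferred for plasma M1V, removing them brings F to one despite the retained fucose. Digested lots could thus conceal a real difference. Because hamster glycosylation differs, measure F with and without neuraminidase, at equal protease doses, in at least three independent experiments. Transfer values between preparations only if they agree.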